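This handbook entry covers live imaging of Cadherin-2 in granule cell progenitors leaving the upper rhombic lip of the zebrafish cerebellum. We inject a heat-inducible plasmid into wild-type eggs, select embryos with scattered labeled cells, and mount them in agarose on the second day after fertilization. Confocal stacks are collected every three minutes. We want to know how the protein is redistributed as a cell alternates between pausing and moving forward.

1. Keep the signal peptide, prodomain and first extracellular repeat, EC1, but delete EC2 through EC4. The aim is to prevent binding between cells while preserving weak pairing with native cadherin in the same membrane.

2. Keep EC5, the transmembrane segment and the few charged residues after it, so that the protein sits properly in the membrane.

3. Replace the rest of the tail with mCherry. Never skip this step. Overexpressed full-length Cadherin-2 stops migration, and a non-adhesive version with a tail is built like a dominant negative, which probably competes for catenins. Affected cells can look well polarized yet never depart.

4. Heat-shock around migration onset. Tolerance under these conditions does not guarantee tolerance of constitutive expression, so retest if you change promoters.

5. Compare the brightest cells with unlabeled neighbors for departure, chain formation, speed and direction. They should match. Include the ectodomain-deleted, tail-bearing dominant negative to show that you can detect disruption.

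6. Confirm colocalization and co-immunoprecipitation with GFP-tagged full-length Cadherin-2, because the reporter is informative only if it follows that protein.

7. Counterstain membranes so that Golgi and vesicles are not counted as surface clusters.

8. Divide the fluorescence of the front, middle and rear thirds by the whole-cell value. Score resting and elongating phases separately, since pooling them blurs the forward shift.

9. To see whether clusters travel, exchange mCherry for a photoconvertible protein, convert a small patch and follow it for one migratory step, about 45–60 minutes.

The design rests on few recordings, and the danger of keeping the tail is inferred from the dominant negative, so always run steps 5 and 6. Do not use it for rescue, for direct study of tail-dependent regulation or in cells lacking Cadherin-2. For exact native distributions, tag the endogenous gene.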